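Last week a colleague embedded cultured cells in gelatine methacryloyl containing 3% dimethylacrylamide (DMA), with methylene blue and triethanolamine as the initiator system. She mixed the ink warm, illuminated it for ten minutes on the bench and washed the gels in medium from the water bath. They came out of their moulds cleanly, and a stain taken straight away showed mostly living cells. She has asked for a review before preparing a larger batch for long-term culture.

Curing on the bench and washing warm is the customary routine, but it keeps cells warm just when they face the most DMA. A gel that unmoulds cleanly may still contain most of its monomer unreacted, and DMA toxicity climbs steeply with temperature. She could lose half the cells or more, with much of that death appearing after her stain.

The essential change is to cure and wash at 4 °C. She should reduce DMA to 2% or less, add freshly harvested cells to ink cooled as far as pipetting permits, and illuminate in chilled moulds. One or two ten-minute cold washes should follow, each using about 3 mL per 50 µL gel. The gels can then enter the incubator in fresh medium.

Because cold slows crosslinking, a blank should first prove stable for an hour at 37 °C. Chilling can also increase stiffness, so she should fix its duration and test gels from both procedures mechanically. Support for cold protection is narrow, so she should compare their viability on days 0, 1 and 7 before scaling up.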